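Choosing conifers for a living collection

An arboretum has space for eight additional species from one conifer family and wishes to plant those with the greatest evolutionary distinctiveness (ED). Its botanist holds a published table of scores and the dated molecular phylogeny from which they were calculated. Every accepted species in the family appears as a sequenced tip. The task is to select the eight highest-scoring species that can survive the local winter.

Before ranking a published table, establish how its values were obtained. Trouble arises when species missing from the phylogeny have been assigned scores from their relatives. Such values may be too high or too low, depending on the rule used, and should not compete directly with tree-derived ones. Evidence about the size of the error is mixed, so tables containing them need checking by recalculation.

In this family, every species has its own sequenced tip. No score had to be filled in, and the ordinary ranking is appropriate.

Sort the published values in descending order, remove species that are not hardy at the site, and take the first eight. Retain the scores from the full tree, because pruning the tender species and recalculating would raise the values of their hardy relatives. Any entry can be confirmed with ED = Σ(L/n), where L is the length of each branch between root and tip and n is the number of species descending from it. Record the phylogeny and taxonomy used alongside the planting list.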